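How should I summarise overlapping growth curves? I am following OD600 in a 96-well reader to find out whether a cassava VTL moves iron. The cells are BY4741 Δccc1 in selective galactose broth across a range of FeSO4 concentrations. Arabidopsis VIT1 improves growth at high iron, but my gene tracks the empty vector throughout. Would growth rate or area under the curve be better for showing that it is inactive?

The detail that matters is BY4741. A plant VTL can fail there yet rescue Δccc1 in DY150, a W303 derivative. Your reader still measures rescue through growth, so neither statistic removes that risk, and VIT1 does not prove that weaker activity is detectable.

Get DY150 Δccc1 and repeat the iron series with your gene, VIT1 and empty vector, alongside the DY150 parent carrying empty vector. Compare your gene with the empty-vector mutant. Evidence for this effect is sparse, so the repeat is your check. Meanwhile, write "no complementation in BY4741, inconclusive because background can matter."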